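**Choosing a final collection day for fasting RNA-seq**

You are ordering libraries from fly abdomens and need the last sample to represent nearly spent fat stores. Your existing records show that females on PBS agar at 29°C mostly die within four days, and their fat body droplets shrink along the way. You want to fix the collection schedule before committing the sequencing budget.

The usual choice is to collect just before the PBS deaths, but those deaths can precede depletion by days, so the libraries could miss late lipid changes entirely. Repeat the pilot on 2% agar containing only the holidic diet's salts, trace metals and buffer, with PBS alongside. The longest survivors may reach about ten days. Schedule from the new curve, aiming to collect through day seven or later, since oenocyte lipid rises early and only later falls. Support for this is limited, so assay triglyceride and glycogen before labelling any sample depleted.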